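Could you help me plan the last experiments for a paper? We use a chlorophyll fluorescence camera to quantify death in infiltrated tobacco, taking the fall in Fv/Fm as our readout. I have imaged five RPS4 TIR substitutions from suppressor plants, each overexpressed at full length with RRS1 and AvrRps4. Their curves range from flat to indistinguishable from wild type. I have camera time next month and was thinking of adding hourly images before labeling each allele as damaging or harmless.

Spend that camera time on a second construct format. Defective TIR domains can support full cell death within an overexpressed pair, so closer time points may simply repeat a misleading answer.

1. Make all five substitutions in the autoactive RPS4 fragment, residues 1–250, followed by GFP.
2. Express these without RRS1 or AvrRps4. Give each leaf a wild-type fragment patch and a GFP patch, and image through roughly day three.
3. Complete the full-length series using RRS1-SLH1 as the trigger, omitting wild-type RRS1, which would inhibit it.
4. Collect tissue from both formats for western blots while it is still intact.
5. Label an allele impaired when its protein level is normal and it repeatedly causes less death in either format. A normal full-length curve does not cancel a fragment failure.

Reserve "possibly harmless" for alleles that pass both tests. It is not well established whether every fragment defect matters to the plant, so add a known tolerated variant if you have one, and confirm conflicting or apparently harmless alleles genetically.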